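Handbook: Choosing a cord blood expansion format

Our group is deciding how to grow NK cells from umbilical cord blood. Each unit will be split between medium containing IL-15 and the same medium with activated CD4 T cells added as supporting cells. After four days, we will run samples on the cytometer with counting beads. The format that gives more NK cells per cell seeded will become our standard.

1. Stain the NK cells for both formats with CellTrace Violet before plating, and keep T-only wells for reference. NK cells can pick up CD3 from activated neighbours and also appear CD4-dim, so their identity needs a mark applied beforehand.
2. Harvest with EDTA and pipetting to separate cell pairs. Stain for viability, CD56, CD16, NKp46, CD3 and CD4.
3. Gate live singlets, then dye-positive cells with NK markers. Include the fainter dye peaks, since they contain the divided cells.
4. Retain CD3-dim and CD4-dim cells, and remove only events reaching T cell brightness in the same well. This choice matters most. A conventional CD3-negative gate can lose from a few percent to over a third of co-cultured NK cells while sparing the cytokine-only arm, which could reverse your ranking.
5. Divide this inclusive count by the number seeded, using the same rule for both formats.
6. Record 1 − (strict count/inclusive count) for each unit, where the strict count uses conventional T-marker exclusion. Evidence for transfer is limited, so this shows whether it matters in your cord blood cultures.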